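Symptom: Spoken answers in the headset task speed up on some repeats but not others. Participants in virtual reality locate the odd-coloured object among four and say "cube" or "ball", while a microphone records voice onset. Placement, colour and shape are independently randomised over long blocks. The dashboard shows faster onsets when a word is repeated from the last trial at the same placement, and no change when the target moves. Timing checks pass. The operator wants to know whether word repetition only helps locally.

Likely cause: The equipment may be fine, but the dashboard looks back just one trial. Priming can appear wholly local at that range while answers given two or more trials earlier help at other placements. This pattern has little evidence behind it so far, and no settled mechanism, so check for it in your own logs.

Remedy:

1. Export the unfiltered sequence. For k = 1 to 8, score word match R_k and colour match C_k as +0.5 for same and −0.5 for different. Let P_k indicate whether the present target's placement then contained the target, a distractor or empty space. Store the distance d_k between targets. Only afterwards discard coughs and errors, or the lags will be miscounted.

2. Run a single mixed regression of voice onset on every lag's R_k, P_k, R_k × P_k and C_k, letting effects differ among speakers. Graph the switch-minus-repeat saving against lag for each placement category, with confidence bands.

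3. Make the key check. Having chosen an older window and a smallest meaningful saving in advance, test the moved-target saving at lag one, its average in that window, and their difference. Call the effect purely local only when both savings are convincingly below your threshold. Wide intervals leave the matter unresolved.

4. Swap the word terms for H = Σ R_k × λ^(k−1) × g(d_k), with memory retention λ between zero and one. Fit a global rule (g always 1), a local rule (g is 1 at zero distance, otherwise 0) and a tapering rule (g = exp(−d/σ)). Obtain λ and σ by maximum likelihood for each speaker and rank the rules by AIC.

5. Validate on blocks withheld from fitting, expecting a smaller advantage over a model without history. Draw predicted savings over the observed ones, because the top-ranked rule can still put transfer at the wrong lags.

If older lags show nothing anywhere, note that crowded scenes with unchanging distractors may produce little priming beyond one trial.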